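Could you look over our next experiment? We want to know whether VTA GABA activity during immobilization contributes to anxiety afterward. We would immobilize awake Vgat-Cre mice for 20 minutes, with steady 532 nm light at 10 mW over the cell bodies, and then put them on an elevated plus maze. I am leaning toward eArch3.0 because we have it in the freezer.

Order eNpHR3.0 for this; it works with your laser. In restrained mice at that power, its effect on accumbens oscillations endures for 30 minutes, while eArch3.0's tapers over the first minute. With the freezer stock, an unchanged maze score could hide a real contribution from these cells.

Express Cre-dependent eNpHR3.0 bilaterally, and prepare a fluorophore-only group for identical immobilization and light. Schedule testing for six to eight weeks after injection.

Since findings are not uniform across laboratories, fit a few mice with VTA electrodes first. Find units that slow during brief pulses, take a light-off baseline during immobilization, and follow them through all 20 minutes and after the laser stops. Express each minute's firing as a percentage of baseline, paying most attention to the final minutes and to any rebound.

If inhibition slips or firing overshoots, test a shorter light period or validate another inhibitor. If it stays steady, take the eNpHR3.0 cohort to the maze.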